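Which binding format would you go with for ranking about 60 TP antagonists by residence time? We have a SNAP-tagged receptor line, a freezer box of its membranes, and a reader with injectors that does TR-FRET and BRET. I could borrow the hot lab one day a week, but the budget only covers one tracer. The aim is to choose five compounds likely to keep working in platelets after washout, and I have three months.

I'd use TR-FRET competition association on terbium-labelled intact cells, then pick the final five by platelet washout. It gives a whole time course per well and uses your existing line, whereas BRET would need a luciferase construct. Prostanoid receptors can lose affinity and release ligands faster once cells are disrupted, so your membranes could understate residence times. This varies between labs and may not alter TP antagonist rankings, so check before relying on the freezer box.

The main risk is the tracer. Before buying, ask for a sample or evidence of specific TP binding, ideally for an antagonist with a dissociation half-life of a minute or two, since slow tracers resolve kinetics poorly.

1. In weeks 1 to 3, establish the assay. Provided the tag is extracellular, label cells with 100 nM SNAP-Lumi4-Tb for an hour. If your membranes are unlabelled, try labelling and washing an aliquot. Measure tracer kinetics in both at about six concentrations, defining nonspecific binding with 10 µM SQ 29,548. Compare four or five antagonists too, and screen on membranes if the off-rates rank alike and remain well resolved.
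2. In weeks 4 to 8, measure each Ki in your chosen preparation, then run kinetics at about 1, 3 and 10 times Ki with tracer at one to three times Kd. Use HEPES-buffered HBSS with 0.02% Pluronic F-127, ideally at 37 °C. Inject suspended cells or membranes last and read every 10 to 20 seconds for an hour, with few flashes to limit bleaching. Fit the Motulsky-Mahan model and rank by 1/koff across three runs.
3. In weeks 9 to 12, test the best 10 to 12 in washed platelets from at least three donors. Preincubate to about 90% occupancy, wash, and follow recovery of U46619 responses for two hours. Include washed vehicle and fast-dissociating antagonist controls.

If you have no convincing fluorescent tracer by week 3, spend the money on tritiated SQ 29,548 instead. A two-time-point competition screen, followed by full kinetics on the leaders, suits one hot day a week, and that tracer also works on platelets.

Test the final platelet supernatant on untreated platelets too, because carryover of a sticky compound can pass for long residence time.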